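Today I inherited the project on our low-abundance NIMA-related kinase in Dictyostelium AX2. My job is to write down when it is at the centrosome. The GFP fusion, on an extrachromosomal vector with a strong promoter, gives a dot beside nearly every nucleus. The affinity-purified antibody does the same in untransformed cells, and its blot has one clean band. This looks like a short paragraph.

On reflection, I cannot write "permanent." Surplus fusion could linger at the centrosome, and the antibody might also bind a similarly sized resident protein, an untested possibility I could check in depleted cells. Two different errors would produce matching pictures, so timing stays open.

I will knock mNeonGreen into the native locus without adding a promoter, verify it by PCR, and check that the cells grow and divide normally. If it is faint, I will double the tag and leave expression alone. Then I will film it with red tubulin from before mitosis, scoring when the dot appears and fades.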